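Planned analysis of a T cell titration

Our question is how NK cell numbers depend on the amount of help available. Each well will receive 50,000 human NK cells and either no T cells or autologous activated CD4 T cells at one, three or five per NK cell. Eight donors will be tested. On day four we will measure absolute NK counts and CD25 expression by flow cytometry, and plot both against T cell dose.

A quick CD3−CD56+ analysis could show a false plateau or decline as T cells are added. NK cells can pick up CD3 and dim CD4 through contact, so they would drop out of the gate in mixed wells while controls stayed intact. The missing cells probably received help, which could also flatten the CD25 curve.

We will therefore label all NK cells with CFSE before plating and run T-only wells alongside. After dispersal with EDTA and pipetting, we will select live, dye-positive singlets, allowing for dye dilution, and confirm identity with CD56, NKp46 and CD16. Cells negative or dim for CD3 and CD4 will be retained. Only events as bright as the well's own T cells will be removed. Fluorescence-minus-one controls will not set this boundary, because acquired staining is real signal above background.

Both curves will use this inclusive population. For every donor and dose we will report 1 − (strict count/inclusive count). The expression bias is expected but unproven, so we will also compare CD25 under both gates.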